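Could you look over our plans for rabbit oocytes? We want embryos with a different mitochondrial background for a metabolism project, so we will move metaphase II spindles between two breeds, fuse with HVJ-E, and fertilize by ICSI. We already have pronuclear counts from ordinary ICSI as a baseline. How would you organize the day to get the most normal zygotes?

Most people would transfer, allow recovery, and then inject. However, manipulation can activate eggs even with HVJ-E, letting meiosis resume before sperm arrives. Try injecting the intact recipient first, away from its spindle. Immediately give it 5–10 minutes in low cytochalasin B (2.5 µM in mice), swap spindles, fuse promptly, and wash thoroughly.

This advice rests on mouse work, where laboratories disagree, so test both sequences on same-age rabbit eggs alongside ICSI alone. For each, count zygotes with two pronuclei and a second polar body per reconstructed egg.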